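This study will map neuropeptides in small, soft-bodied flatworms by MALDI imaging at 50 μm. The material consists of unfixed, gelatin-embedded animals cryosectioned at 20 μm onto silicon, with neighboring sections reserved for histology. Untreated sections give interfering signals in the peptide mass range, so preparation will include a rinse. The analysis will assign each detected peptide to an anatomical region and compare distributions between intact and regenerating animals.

Regional assignments require intact anatomy, so rinsed sections will be dried with supercritical CO₂. Both nitrogen streams and desiccators can fracture this tissue on a scale that matters at 50 μm. The probable cause is capillary pressure, roughly 2γ/r for surface tension γ and pore radius r. Isopropanol in a pore of 100 nm radius exerts about 0.4 MPa, however slowly it evaporates. Supercritical drying removes the liquid–gas interface responsible.

1. Each section will be photographed, dipped in ice-cold 150 mM ammonium acetate for 10 s, and moved immediately to pure isopropanol for 30 s.
2. It will go directly into a critical point dryer holding enough isopropanol to cover it, about 10 ml. This transfer matters most, because a section that dries on the way has already experienced the stress.
3. Bone-dry liquid CO₂ will enter slowly for 90 s and at normal flow for 30 s. A 4 min purge will follow, extended if isopropanol remains, since timings depend on the instrument.
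4. The chamber will stay above 1200 psi and 31 °C for 4 min. It will then be bled slowly to 550 psi, kept warm to prevent condensation, and vented.
5. A second photograph will document new cracks or missing regions. These areas will be treated as missing data.
6. The section will receive about 0.2 mg/cm² of sublimed α-cyano-4-hydroxycinnamic acid, followed by 225 s at 85 °C in a humidity chamber with 1 ml of 5% acetic acid.
7. After imaging, we will confirm that the interference is gone and that known neuropeptides coincide with ganglia in nuclear-stained sections. Regional distributions will then be compared between groups.

The method has only qualitative support from one species, and some tissue loss remains possible. We will therefore first check it against ordinary drying on adjacent sections, scoring cracking, peptide intensity and off-tissue signal.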